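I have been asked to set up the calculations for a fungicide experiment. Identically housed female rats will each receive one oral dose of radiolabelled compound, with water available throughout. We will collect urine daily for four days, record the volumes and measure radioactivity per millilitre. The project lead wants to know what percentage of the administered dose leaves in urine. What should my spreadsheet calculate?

Would concentration alone do? It would be my starting point for a dose marker, since in uniformly housed rats given pesticide mixtures, multiplying by daily volume does little for the fit to dose. But I am being asked for the fraction recovered. That is a mass balance, which requires amounts however well they correlate with dose. I will multiply each day's radioactivity per millilitre by that day's volume, sum the four days for each rat, divide by the radioactivity administered and multiply by 100.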